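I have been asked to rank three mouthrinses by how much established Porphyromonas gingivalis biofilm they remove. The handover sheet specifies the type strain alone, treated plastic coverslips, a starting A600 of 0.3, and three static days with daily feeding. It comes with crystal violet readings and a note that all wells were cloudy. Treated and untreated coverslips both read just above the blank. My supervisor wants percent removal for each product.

Percent removal divides by the untreated signal after blank subtraction. Mine is nearly zero, so any ranking would mostly reflect noise. I need a biofilm to remove first.

Clear wells would have sent me to check viability and the chamber, but cloudy ones make me suspect attachment. My instinct is to add more bacteria. Yet 0.3 may already be the trouble, since this species can attach poorly when seeded densely on bare plastic.

I will restart at 0.01, which should take hold even with three-quarters of the medium replaced daily. For 50 mL, I need 0.01 × 50 ÷ stock A600, or 0.4 mL if my washed stock reads 1.25. I will keep the 72 anaerobic hours and use one gentle PBS rinse.

Support for going lower is thin, so I will first try 0.003, 0.01, 0.03, 0.1 and 0.3 from three independent cultures. I will pick by retained stain minus the medium-only coverslip. The mouthrinses can wait until my untreated controls stain reliably.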